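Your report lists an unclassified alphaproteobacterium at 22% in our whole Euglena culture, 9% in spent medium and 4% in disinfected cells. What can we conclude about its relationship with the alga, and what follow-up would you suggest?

The bacterium is a substantial member of the culture and may associate with the cells, since its share is lower in the medium, but these figures don't establish where it lives or whether it benefits the alga. The fall after disinfection fits surface attachment, but also an internal bacterium with an abundant extracellular stage. Disinfectant may also enter cells and damage internal bacterial DNA, though this is unproven.

Each percentage also depends on what else is in that fraction, including Euglena plastid reads, and amplifiable DNA can persist on the surface, so the remaining 4% neither proves nor excludes an internal population. Report the percentages with the location unresolved, and call it closely associated if it stays with washed cells.

We would start with FISH on untreated, gently washed cells, using a specific probe alongside general bacterial and nonsense controls. Confocal stacks should show which side of the pellicle it occupies. Examine many cells, as only some may carry it. Clear the chlorophyll with ethanol after fixation to reduce autofluorescence.

If imaging isn't available, use specific qPCR on whole culture, medium, washed cells and disinfected cells from three cultures, with cell counts and a host gene. Loss on washing suggests loose association, while host DNA falling after disinfection suggests the treatment reached the interior. Loss of the bacterium alone after disinfection still leaves its location open.

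A full-length 16S sequence would help identify its relatives, and placement in an obligately intracellular group would favour life inside despite the drop. To test function, try isolating it on R2A, then compare bacteria-free Euglena with and without it. Include media lacking B12 or thiamine, since Euglena needs both and bacteria can supply them.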